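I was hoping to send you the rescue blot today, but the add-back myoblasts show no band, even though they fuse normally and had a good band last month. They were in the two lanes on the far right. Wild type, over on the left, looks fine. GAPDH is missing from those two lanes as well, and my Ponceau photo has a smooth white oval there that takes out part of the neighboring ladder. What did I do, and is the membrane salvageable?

You almost certainly trapped an air bubble between the gel and membrane. A smooth white oval that also erases part of the ladder means protein never transferred there, so this blot says nothing against your add-back cells.

Those two lanes can't be recovered by stripping or reprobing. The lanes clear of the oval are still usable, but the rescue figure needs wild type, knockout and add-back together, so rerun your remaining lysates at the same loading.

- Wet the membrane evenly. If it's PVDF, give it about 30 seconds in methanol, then five minutes in transfer buffer, and keep it wet, since a dry patch can leave a similar blank.
- Assemble the sandwich with thoroughly soaked papers, under buffer for a wet transfer, lowering the membrane from one edge.
- Roll gently right out to the edges after adding the membrane, and again after the top paper. Replace flattened sponges if the cassette feels loose.
- Check the Ponceau before blocking, so a bad transfer doesn't cost you an overnight incubation.

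If a blank appears in the same place again, try another cassette and pads. If you're out of lysate, one well of a six-well plate per line is usually plenty. With an overnight primary, you could send the blot the day after running it.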